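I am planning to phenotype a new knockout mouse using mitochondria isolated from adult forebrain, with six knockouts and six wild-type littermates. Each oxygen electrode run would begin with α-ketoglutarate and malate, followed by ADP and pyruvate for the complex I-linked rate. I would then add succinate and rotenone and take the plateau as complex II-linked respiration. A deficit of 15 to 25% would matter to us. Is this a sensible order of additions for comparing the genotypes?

**Best answer:** The order is fine, but change the first substrate to glutamate and leave α-ketoglutarate out.

It is natural to assume that rotenone makes the complex I substrates irrelevant, but they still affect what follows. In mouse brain mitochondria, starting with α-ketoglutarate and malate lowers the later succinate rate by roughly 40% or more compared with glutamate and malate. It can also hide a group difference of about a fifth, which is just the size you care about. Your genotypes could give matching plateaus and still differ in capacity.

Oxaloacetate inhibits succinate dehydrogenase, and transamination might leave more of it behind with α-ketoglutarate. Another candidate is competition from α-ketoglutarate for the transport that brings succinate in. You do not have to choose between these, as the switch to glutamate raises the rate on either account.

Here is one workable sequence.

1. Put the mitochondria in EGTA-free medium with 10 mM glutamate and 2 mM malate, and record the non-phosphorylating rate.
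2. Add 2 mM ADP and 10 mM pyruvate, and record the complex I-linked rate.
3. Add 10 mM succinate.
4. Add 1.5 µM rotenone, wait for a steady plateau, and record it as the complex II-linked rate.
5. Compare the genotypes on absolute rates per milligram of protein as well as on respiratory control ratios. Phosphorylating and non-phosphorylating rates can fall together and leave the ratio looking normal.

Do not keep the original sequence in the hope of multiplying the results up afterwards. A fixed factor scales both genotypes equally and cannot bring back a hidden difference.

If you also want to know how well the knockout oxidises α-ketoglutarate, give that question its own run on a separate aliquot. For the complex II comparison, start all twelve preparations on glutamate and malate.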